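At a glance, I'd have taken nearly identical bacterial genomes in SKA2 output as proof of close kinship. But the program throws away short sequences that occur under five times, and when coverage is modest, real differences go out with the errors. The resemblance can be partly manufactured.

My other reading was on Campylobacter fetus in cattle. Laboratories rule out the subspecies venerealis when an isolate grows in 1% glycine, although some of its members can manage 1.1%. That probably helps to explain why its least typical form is so often overlooked.

Both rules assume that every true case has a certain property, and both erase the ones without it. Now for my own job.

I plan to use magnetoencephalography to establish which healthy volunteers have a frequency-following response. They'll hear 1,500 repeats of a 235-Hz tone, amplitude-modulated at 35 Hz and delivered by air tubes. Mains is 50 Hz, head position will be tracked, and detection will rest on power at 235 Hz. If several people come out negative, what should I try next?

My assumed property is a carrier peak, and my counterpart to the rare sequence or tolerant isolate would be someone following another component of the sound. In EEG, healthy listeners are occasionally detectable only at a sideband. Cancellation between generators may be responsible, and magnetic sensors weight generators differently, so I can only suspect the same undercount here.

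To find out, I'll add a frequency, since merely moving the cutoff would leave a sideband response unseen. The sidebands are 200 and 270 Hz, and mains contaminates 200 Hz. I'll therefore test everyone at 235 and 270 Hz, in one prespecified signal, accepting either at 0.025. Real sideband-only responses should repeat, and should vanish in silence and with the tubes clamped. I'll enter "not detected" only after both frequencies have failed.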